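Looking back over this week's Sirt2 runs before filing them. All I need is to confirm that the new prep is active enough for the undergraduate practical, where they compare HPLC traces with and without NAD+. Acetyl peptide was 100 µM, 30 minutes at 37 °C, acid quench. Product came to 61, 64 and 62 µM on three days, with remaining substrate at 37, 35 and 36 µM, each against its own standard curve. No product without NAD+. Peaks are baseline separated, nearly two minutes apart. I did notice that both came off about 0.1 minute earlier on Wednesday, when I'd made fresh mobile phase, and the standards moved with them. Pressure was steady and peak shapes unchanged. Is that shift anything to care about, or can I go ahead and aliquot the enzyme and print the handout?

Go ahead and aliquot the enzyme and print the handout. A 0.1 minute shift is normal with fresh mobile phase, since tiny differences in solvent or acid content move retention slightly. The standards moved with the samples, so the assignments hold, and the shift is trivial beside a separation of nearly two minutes.

The prep is plenty active for the practical. You have about 62% conversion on all three days, substrate and product account for 98 to 99% of the peptide, and product depends on NAD+. That is also a useful level of conversion for teaching, because students will see both peaks with NAD+ and only substrate without it.

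Keep the same enzyme concentration, incubation and quench. Snap freeze aliquots sized for one session or bench, with a few spares, store them at minus 80 °C, and keep them on ice once thawed.

In the handout, give retention times as approximate and have students identify peaks against standards run that day. Save a pair of this week's traces too, so that any group with a failed injection still has something to analyse.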